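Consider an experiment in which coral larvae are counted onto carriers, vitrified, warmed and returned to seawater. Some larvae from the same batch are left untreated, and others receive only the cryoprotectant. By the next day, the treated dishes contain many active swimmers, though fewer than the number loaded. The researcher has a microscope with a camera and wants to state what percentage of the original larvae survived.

Compare the swimmers' volumes with those of untreated larvae before counting each as one survivor.

**Question 1. Why is a correct starting count not enough?**

Vitrified larvae can apparently break into pieces that keep a normal shape and swim well. One larva may thus contribute several swimmers, exaggerating recovery perhaps two- to threefold. Deaths can conceal the extra bodies, so a total below the starting number does not exclude this. Appearance is also a poor guide, since a body of one third the volume retains about 70% of the length.

**Question 2. What should the researcher count and measure?**

Take N from the count made before cooling. Film 24 hours after warming, because earlier movement may not last. Let S be the number of bodies that resemble controls in shape and swim directionally, rejecting any that are irregular, stationary or spinning in place.

Sample about 100 swimmers without bias, and about 100 from each same-age control. Place each in a shallow well in at most 1 µl of seawater, flatten the meniscus, and photograph it with a stage micrometer. Fit an ellipse, halve its major and minor axes to obtain b and c, and compute V = (4/3)πb²c. Compare the groups' histograms and medians.

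**Question 3. How should the outcome be interpreted and stated?**

A pronounced fall in volume suggests fragmentation, unless the cryoprotectant-only larvae shrank similarly. Always give 100 × S/N together with the treated-to-control median volume ratio. Where sizes have shifted, name the percentage swimmer yield and explain that whole-larva survival may be considerably lower.

An optional, unvalidated check is to recount only swimmers above the controls' fifth volume percentile, then vary that cutoff. Natural sizes vary too widely for any cutoff to isolate fragments. The evidence for splitting is itself limited, which is a reason to measure each batch. Whether small swimmers can settle requires a separate test.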